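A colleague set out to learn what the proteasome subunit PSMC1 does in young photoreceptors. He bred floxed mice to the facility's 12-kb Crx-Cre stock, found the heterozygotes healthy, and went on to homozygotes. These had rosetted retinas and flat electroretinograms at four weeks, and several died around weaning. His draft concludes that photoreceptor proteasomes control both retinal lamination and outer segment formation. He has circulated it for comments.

Neither conclusion is secure yet, chiefly because of the driver. The 12-kb transgene recombines in the retinal pigment epithelium and parts of the brain as well as in photoperiod-sensing retinal cells such as rods and cones. All these tissues depend on proteasomes. The deaths point to damage outside the eye, and the rosettes may reflect injury to the neighboring epithelium.

His healthy heterozygotes offer no reassurance, since one working copy can sustain every tissue in which Cre acts. The flat recordings are equally uninformative about specificity, because a properly restricted deletion could flatten them too.

I recommend repeating the experiment as follows.

1. Obtain BAC-Crx-Cre, and get confirmation that it is the 219-kb construct. This is the change that matters most.
2. Breed it to a tdTomato reporter, and look for signal in photoreceptors with none in the pigment epithelium. Document any signal in bipolar cells.
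3. Pair Cre-positive Psmc1 flox/+ mice with flox/flox partners. If the loci are unlinked, one pup in four will be a knockout and one in four a Cre-negative flox/flox control.
4. Demonstrate PSMC1 loss in stained sections. A whole-retina blot may look unchanged because inner neurons retain the protein.
5. Collect eyes on postnatal day 9 for layering and for electron microscopy of basal bodies, connecting cilia, and nascent discs.
6. Record light responses near day 15, and collect more eyes near day 17. His four-week endpoint cannot distinguish cells that never matured from cells that died.

If the new knockouts grow well and have orderly layers but no outer segments, he should keep the outer segment claim and withdraw the lamination claim. If rosettes persist, he should recheck deletion outside the neural retina before interpreting them.

Support for this driver difference comes from just one pair of genes, and Cre onset or efficiency could contribute. Blaming the pigment epithelium specifically would require deleting Psmc1 there alone.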